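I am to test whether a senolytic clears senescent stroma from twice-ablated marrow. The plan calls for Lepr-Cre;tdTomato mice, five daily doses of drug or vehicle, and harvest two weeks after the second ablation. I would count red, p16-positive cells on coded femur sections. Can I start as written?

I'm being asked to read current identity from a permanent tag. Such tags persist after their original bearer has changed or gone, as when radioactive metal from dead transplanted cells settles in bone and scans as living cells.

My red tag persists when stroma becomes fat, and after repeated injury adipocytes account for most of this lineage's p16. A drug acting only on them would appear to clear senescent stroma. Sorted-cell qPCR wouldn't reveal their loss, since few survive sorting.

Before starting, I'll add perilipin and LepR staining, with z-stacks to assign nuclei. Each mouse gets separate totals and positive fractions for adipocytes and for perilipin-negative, LepR-positive stroma. I'll report a stromal effect only if that second fraction falls against vehicle.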